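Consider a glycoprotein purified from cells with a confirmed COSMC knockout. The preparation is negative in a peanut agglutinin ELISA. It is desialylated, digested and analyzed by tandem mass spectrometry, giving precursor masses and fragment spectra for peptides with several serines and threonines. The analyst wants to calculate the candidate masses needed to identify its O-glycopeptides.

Each initiating GalNAc (Tn) contributes 203.0794 Da. C1GALT1 adds galactose, 162.0528 Da, giving core 1 at 365.1322 Da. Removing its chaperone, COSMC, may leave slight activity that ELISA cannot detect. Therefore, for n available sites:

M = peptide mass + 203.0794t + 365.1322c, with t + c ≤ n.

Searching only Tn forces c to zero and can exaggerate homogeneity, so allow both HexNAc and Hex1HexNAc1. Because observations differ across labs, test matches with c above zero for m/z 366.140. To make c truly zero, disrupt C1GALT1 completely and verify the product.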